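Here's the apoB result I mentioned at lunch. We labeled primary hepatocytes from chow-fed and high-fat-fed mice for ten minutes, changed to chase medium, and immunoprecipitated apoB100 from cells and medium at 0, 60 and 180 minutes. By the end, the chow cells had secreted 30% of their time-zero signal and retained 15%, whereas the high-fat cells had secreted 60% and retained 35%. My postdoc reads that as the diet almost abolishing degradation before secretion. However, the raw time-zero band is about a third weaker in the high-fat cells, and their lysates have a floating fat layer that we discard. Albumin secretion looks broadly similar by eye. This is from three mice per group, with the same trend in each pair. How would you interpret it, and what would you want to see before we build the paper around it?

Your postdoc may well have the direction right, but I wouldn't yet say "almost abolishing." Total recovery is 45% for chow and 95% for high fat, and greater lipid supply is known to protect apoB from degradation. However, both figures depend on time zero. If the high-fat band is a third low because you lost material, true recovery is nearer 63%. In raw terms, secretion is only about 40 units against 30.

I'd check these, in order:

- ApoB may be leaving with the fat layer, since lipidated apoB floats. Immunoprecipitate from the solubilized layer, cleared lysate and pellet at each time, or blot them for a quick first look. If it's there, lyse whole samples in 1% SDS and dilute tenfold into Triton buffer before IP.
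- Time zero may precede peak labeling. ApoB100 takes roughly as long as your pulse to translate, so full-length signal keeps rising early in the chase. Add 10, 20 and 30 minute points and normalize to the peak, or you will underestimate degradation, possibly unequally between diets.
- Synthesis or label uptake may really be lower. Compare total TCA-precipitable counts per mg protein and quantify labeled albumin. If everything is down a third, the weaker band probably reflects general labeling, which your normalization already handles.

Also reimmunoprecipitate the supernatants from cells and medium to confirm that capture is complete in both groups.

For the paper, I'd want direct evidence of degradation. MG132 at 10 to 25 µM should rescue more apoB in chow cells if the difference is proteasomal, while 100 nM bafilomycin tests the lysosomal route, which also matters in primary hepatocytes. Score cells plus medium, since inhibitors can affect secretion. Chow cells given 0.4 mM oleate on BSA make a useful comparison.

Three consistent pairs are encouraging. Settle extraction and timing first, then repeat with about five or six mice per group. If the recovery gap survives, you can build on reduced presecretory degradation.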